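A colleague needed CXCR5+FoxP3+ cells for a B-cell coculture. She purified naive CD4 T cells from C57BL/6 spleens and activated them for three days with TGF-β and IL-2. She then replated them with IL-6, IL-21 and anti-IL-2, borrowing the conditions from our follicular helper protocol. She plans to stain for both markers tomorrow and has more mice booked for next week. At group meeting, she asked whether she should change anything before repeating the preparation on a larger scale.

She should drop the second stage and the added IL-2. IL-6 and IL-21 erode culture-induced FoxP3, so most CXCR5+ cells tomorrow will probably lack it, and anti-IL-2 pushes the same way. Her first stage also works against her, because added IL-2 suppresses CXCR5. TGF-β already induces both markers, while the cells' own IL-2 is enough to support FoxP3.

Next week, she should coat flat-bottom 96-well plates with anti-CD3 and anti-CD28 at 2 µg/mL each and seed 4×10⁴ naive cells per well in 200 µL complete RPMI. The only supplements should be TGF-β, anti-IFN-γ and anti-IL-4, all given at seeding. She can titrate from 5 ng/mL TGF-β and 10 µg/mL of each antibody.

Left in the same wells until day 3.5, roughly 40% or more should carry both markers. That expectation comes from one laboratory, so she should run a pilot and confirm FoxP3 by intracellular staining. She can then scale up by adding wells, since crowding probably changes IL-2 levels.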